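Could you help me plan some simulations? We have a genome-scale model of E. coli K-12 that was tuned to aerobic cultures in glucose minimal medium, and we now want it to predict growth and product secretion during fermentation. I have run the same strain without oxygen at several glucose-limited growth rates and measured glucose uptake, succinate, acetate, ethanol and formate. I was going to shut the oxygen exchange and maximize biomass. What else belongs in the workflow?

Replace the ATP maintenance parameters before you predict anything. Your model charges J = NGAM + GAM × μ, where μ is growth rate and NGAM and GAM are the non-growth-associated and growth-associated costs. Fitting makes J soak up all the ATP the model produces but cannot otherwise spend, probably including some from overestimated respiratory efficiency. J is about 70 mmol/gDW/h in fast aerobic growth, but about 20 and nearly constant in fermentation. You would overcharge fast growth about threefold and send too much carbon to products.

1. Express your uptake and secretion rates in mmol/gDW/h. Set acetate, ethanol and formate aside for validation.
2. Close oxygen uptake. For each culture, fix growth and succinate secretion at their measured values, and use measured biomass composition if you have it.
3. Remove the old maintenance costs and impose a single ATP hydrolysis flux, J. Adjust it until the minimum glucose uptake equals that culture's measured uptake.
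4. Regress J on μ with both slope and intercept free. A slope near zero is plausible, and rescaling the aerobic line would preserve the wrong shape.
5. Enter the intercept as the maintenance reaction's lower bound and the slope as GAM in the biomass reaction. Edit ATP, water, ADP, phosphate and protons together, keeping the ATP used as a building block.
6. Predict the three reserved product rates and compare them with your measurements.
7. Check that fermentative ATP production roughly equals precursor synthesis costs plus four ATP per polymerized amino acid, together about 35 mmol/gDW/h in fast growth. A large surplus suggests that maintenance is still inflated.

Results from other labs are mixed, so let those last two steps tell you whether this holds for your cultures. Fit again if you change the organism, substrate or growth limitation, or move to anaerobic respiration.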